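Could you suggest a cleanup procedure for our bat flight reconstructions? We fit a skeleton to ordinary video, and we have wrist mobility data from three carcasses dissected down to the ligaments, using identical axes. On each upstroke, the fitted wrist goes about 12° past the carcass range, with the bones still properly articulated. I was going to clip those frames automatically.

Leave them unclipped for now, because you could erase real motion. Living joints can exceed the range of a few dissected ones, possibly because individuals differ and delicate specimens are handled gently.

First, compare your 12° with the spread among the three wrists' endpoints, remembering that all three may have been pushed too lightly. Fit the skeleton with both original and relaxed limits, and report both. Then settle it against full wingbeats from live bats, ideally filmed with biplanar X-rays. Until then, reject only poses that overlap bones, dislocate the wrist or greatly exceed plausible variation.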